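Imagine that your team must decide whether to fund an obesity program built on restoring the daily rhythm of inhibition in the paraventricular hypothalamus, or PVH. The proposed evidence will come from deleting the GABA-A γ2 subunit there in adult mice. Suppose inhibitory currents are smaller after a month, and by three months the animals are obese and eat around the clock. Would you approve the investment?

Before you sign, ask what is left of the nucleus. This deletion kills PVH neurons. You get convincing disinhibition at first, then abundant apoptosis by eight weeks and visible tissue loss by twelve. Your electrode won't warn you, because you can only patch survivors.

Does that mean cell death caused the obesity? It may contribute, but mice also become obese and lose metabolic rhythms without detectable apoptosis. You have learned that the PVH matters. Your program needs evidence that the timing of inhibition matters.

So commission a different mouse. Add a Cre-activated, constitutive Rosa26 γ2 copy to the floxed background, and inject AAV-Cre-GFP at eight to ten weeks old. That flattens the inhibitory rhythm and raises weight without detectable late apoptosis. Check that γ2 protein stays level and near normal at zeitgeber times 0, 6, 12 and 18, since the wrong amount could mislead you too. Compare cleaved caspase-3 and neuron counts with injected controls, at recording and at the end. Release the money only when the phenotype appears and those checks pass.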